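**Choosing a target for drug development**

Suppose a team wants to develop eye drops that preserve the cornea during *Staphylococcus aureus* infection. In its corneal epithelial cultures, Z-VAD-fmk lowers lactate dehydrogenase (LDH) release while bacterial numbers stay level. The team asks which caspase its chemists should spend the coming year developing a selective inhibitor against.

These data do not yet justify targeting any caspase. Z-VAD-fmk also inhibits purified staphopain A, a bacterial protease that promotes apoptosis-like epithelial death without affecting early bacterial numbers. Its share of the protection in cells is unknown, so a caspase-selective compound might lose the benefit.

Measure protection against wild-type, staphopain A-deficient and complemented bacteria as 1 − (drug LDH / vehicle LDH), subtracting uninfected backgrounds and waiting for measurable mutant lysis. Protection lost in the mutant implicates staphopain or downstream caspases. Commit the chemists only if caspase knockout also protects.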